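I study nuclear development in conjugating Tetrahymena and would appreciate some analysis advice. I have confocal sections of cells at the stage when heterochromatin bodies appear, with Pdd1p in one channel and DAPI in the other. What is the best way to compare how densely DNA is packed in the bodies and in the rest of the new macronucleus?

Your only DNA label is DAPI, which stains these particular bodies weakly. An anti-DNA antibody lights them up, so they probably concentrate DNA despite looking empty. Stain again with a sequence-independent antibody to double-stranded DNA, define bodies by Pdd1p, and divide their background-subtracted mean by the nucleoplasm's. Report this for both labels as relative staining, since the evidence is qualitative. Verify that DNase removes the antibody signal, and support it with FISH for a repeated eliminated element. Simply switching dyes is unsafe, because the unexplained bias may carry over.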